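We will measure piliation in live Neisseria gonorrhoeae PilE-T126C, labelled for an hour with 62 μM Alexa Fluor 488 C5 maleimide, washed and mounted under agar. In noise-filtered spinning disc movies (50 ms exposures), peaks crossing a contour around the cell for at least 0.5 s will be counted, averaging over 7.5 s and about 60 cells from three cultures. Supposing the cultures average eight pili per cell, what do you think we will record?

You should record close to eight pili per cell, probably a little fewer. Roughly six to eight is a reasonable expectation.

The main question is whether labelling or detection could lose enough pili to change that picture. For the dye to do so, it would have to interfere substantially with assembly. It is a small molecule attached to an exposed cysteine, and free dye is washed away before imaging. Pilin recycles through the membrane as pili retract, so an hour of labelling should provide a fluorescent pool from which new fibres are built. There is little reason to expect a large fall in piliation.

Faintness is also unlikely to hide most fibres. A pilus contains roughly a thousand subunits per micrometre, so even partial labelling puts tens of fluorophores in each resolvable segment. The spinning disc rejects much of the out-of-focus light, and the contour samples pili outside the bright cell body. Your 0.5 s criterion spans about ten exposures, which helps separate real peaks from noise, while a micrometre-long pilus extending and retracting at roughly 1–2 μm/s lasts a second or two.

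Very short pili, those pointing out of focus and those lying together will sometimes be missed, which explains the modest downward lean. Individual cells will vary widely, but averaging about 60 should give a stable mean. The method is suitable for measuring piliation as planned.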